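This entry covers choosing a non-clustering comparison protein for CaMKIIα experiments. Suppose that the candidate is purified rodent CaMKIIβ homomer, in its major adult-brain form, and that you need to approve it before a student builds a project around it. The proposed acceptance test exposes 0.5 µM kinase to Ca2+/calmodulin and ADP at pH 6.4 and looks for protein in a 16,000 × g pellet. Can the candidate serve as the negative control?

1. Replace the proposed spin, because it gives a false negative. Induced β scarcely exceeds background at 16,000 × g but plainly does at 100,000 × g.
2. Prepare induced and non-induced samples from pre-cleared stock, so that you have a background to compare against.
3. Run both at 100,000 × g for 30 min at 4 °C, since α's success at low force says nothing about capturing β.
4. Blot both fractions, expecting a definite increase that is smaller than α's.
5. List β as a weaker responder, and choose another negative control.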